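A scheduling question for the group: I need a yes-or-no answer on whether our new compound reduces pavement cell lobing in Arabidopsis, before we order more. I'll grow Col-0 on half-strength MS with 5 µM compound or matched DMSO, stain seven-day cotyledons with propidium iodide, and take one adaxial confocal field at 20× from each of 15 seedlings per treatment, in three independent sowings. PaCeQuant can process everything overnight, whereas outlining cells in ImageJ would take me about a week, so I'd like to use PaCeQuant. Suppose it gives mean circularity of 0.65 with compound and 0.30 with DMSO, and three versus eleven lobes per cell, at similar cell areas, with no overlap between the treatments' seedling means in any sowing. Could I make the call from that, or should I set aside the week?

What I need to know is whether automated segmentation could manufacture a difference as large as three lobes versus eleven. Faint propidium iodide staining can leave gaps in walls and merge neighbours, making control cells seem more complex, while spurious walls can chop treated cells into rounder pieces. But either error, on this scale, should shift cell areas substantially, and the areas are similar. That also argues against the treated fields being dominated by small stomatal lineage cells, or by stunted cells too young to have formed lobes.

Could the lobe detection threshold be responsible? It might miss shallow lobes, so I wouldn't treat the counts as exact. Circularity, though, comes from area and perimeter without any lobe calling. At equal area, 0.30 versus 0.65 means roughly 47% more perimeter in the controls. That is a gross change in outline, in the same direction as the counts, and it should be obvious by eye.

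One field per seedling could catch an unrepresentative patch, but I can't see chance placement separating 15 seedlings from 15 others completely in each of three sowings. The comparison already uses seedling means, so it isn't inflated by counting cells as replicates, and the solvent is matched. Besides, tracing by hand would reuse the same fields. It would refine the outlines, with very little prospect of reversing the answer.

On those results I would confidently say yes, the compound reduces lobing at 5 µM under these conditions. I would use PaCeQuant, spend a few minutes confirming that its outlines follow the walls in a few images from each treatment, and order more without setting aside the week.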